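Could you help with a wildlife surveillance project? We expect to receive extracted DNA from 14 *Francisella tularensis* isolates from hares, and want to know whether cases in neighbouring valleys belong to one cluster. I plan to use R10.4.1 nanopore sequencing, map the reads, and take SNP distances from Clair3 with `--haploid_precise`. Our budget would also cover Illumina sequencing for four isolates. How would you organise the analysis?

Spend the Illumina budget first. Mapping is my usual default, but in *Francisella* both Clair3 and PACU can produce roughly 100 false calls per strain, splitting clusters that assemblies keep together. Agreement between those callers is therefore insufficient.

1. Aim for about 100× nanopore depth. Alongside mapping, assemble with Flye, polish with Medaka and call SNPs with Snippy, which can match Illumina better in this genus.
2. Compare both sets of calls with your four Illumina isolates. Inspect disagreements in the reads, since using Snippy for the Illumina calls may flatter the assembly route.
3. Check positions absent from Clair3's output before scoring them as reference. In *Klebsiella pneumoniae* ST323, your flag silently removes some real SNPs labelled heterozygous, though how far that extends is unresolved. Run PACU and Clair3 without the flag on those four, and examine depth, mapping quality and strand counts wherever PACU passes a site labelled heterozygous.

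Assemblies don't win everywhere either, so build your clusters from the route that validates better, and review every borderline split between valleys against the polished assemblies.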